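Dear student,

When does "nothing happened" only mean "not yet"? In certain mutant mice with poor uterine glands and a weak progesterone response, the implantation signal LIF fails on the normal day. Rescue looks impossible, but the uterus is merely running late, and the same signal works a day afterwards.

Horse blood sets a similar trap. Its chemically stimulated neutrophils give a burst, measured as light, that peaks near an hour, for unknown reasons. A half-hour recording, ample for pigs, makes the response look feeble. In both cases, a slow system is judged on a quick one's timetable. Now for your plan.

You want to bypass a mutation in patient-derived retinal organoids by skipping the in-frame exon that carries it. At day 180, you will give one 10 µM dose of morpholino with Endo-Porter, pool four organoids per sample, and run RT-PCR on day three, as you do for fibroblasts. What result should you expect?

Your harvest date also comes from another system, and anything slower than that system will seem incapable. The fibroblasts are your pigs, and the organoids your horses. Expect a faint skipped band, which could persuade you to abandon a useful oligo. Unlike the mice, though, you needn't postpone the dose. It is the reading that should move.

In mature retinal organoids, skipping can build for weeks, reaching about a third of transcripts by week four after one dose, or over half with weekly doses. Those figures rest on a single exon, so take them loosely. Stay near 10 µM, since toxicity rises from 25 µM. Compare one dose with four weekly doses, include age-matched control-oligo organoids, and harvest through at least week four.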